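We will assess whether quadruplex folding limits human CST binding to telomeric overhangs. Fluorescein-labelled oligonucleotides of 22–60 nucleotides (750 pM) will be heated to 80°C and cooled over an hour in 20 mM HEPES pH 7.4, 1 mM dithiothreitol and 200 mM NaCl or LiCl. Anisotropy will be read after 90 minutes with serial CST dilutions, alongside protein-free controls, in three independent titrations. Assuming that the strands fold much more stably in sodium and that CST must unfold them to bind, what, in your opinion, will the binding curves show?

If CST binds only unfolded DNA, folding competes with binding, and the apparent dissociation constant is approximately the intrinsic value multiplied by (1 + K), where K is the ratio of folded to unfolded strands. A strand that is 90% folded therefore needs about ten times more free CST for half-saturation than a fully open one.

One concern is that exchanging lithium for sodium could alter the intrinsic affinity. Both are monovalent ions at the same concentration with the same anion, so electrostatic screening is closely matched. Ion-specific effects exist, but a rough expectation is twofold or less, whereas a stable quadruplex can impose a penalty of tenfold or more. The cation effect would matter for interpreting a small shift but is unlikely to explain or cancel a large one. A CST-binding strand that cannot fold, tested in both salts, would measure it directly.

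A second concern is whether the titration can reveal the difference. If both dissociation constants were well below 750 pM, both curves would simply follow probe concentration. At 200 mM salt, and with a folding penalty in sodium, that is unlikely, although a very tight lithium curve should be fitted with ligand depletion included. Ninety minutes should also allow equilibration, since telomeric quadruplexes in sodium generally open within seconds to minutes.

The expected result is therefore anisotropy rising with CST in both salts, with the sodium curves shifted to higher protein concentrations, plausibly by roughly an order of magnitude or more. The most stably folded strands may not reach saturation. The shift should be clearest where folding occupies the whole binding site, and smaller for any longer strands that leave an accessible stretch. Because folding can change the starting anisotropy, each curve should be referenced to its own protein-free baseline and compared by fitted affinity.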